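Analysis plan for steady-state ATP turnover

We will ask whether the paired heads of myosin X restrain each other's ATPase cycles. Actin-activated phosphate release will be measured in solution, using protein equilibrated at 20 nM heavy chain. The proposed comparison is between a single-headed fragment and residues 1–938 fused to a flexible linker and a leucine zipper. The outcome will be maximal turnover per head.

Weak dimerization would not justify passing over full-length myosin X in single-molecule imaging, where freshly diluted protein gives measurable runs. Our signal, however, averages over every molecule in an equilibrated solution. A Kd of 0.6 µM predicts only about 6% of unzippered chains paired at 20 nM, so monomers would obscure any gating. A forced dimer is therefore appropriate.

We will subtract actin-only background, fit per-head rates to v = v₀ + Vmax[actin]/(K + [actin]), and compare the plateau rates of the zippered and single-headed constructs as proposed.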